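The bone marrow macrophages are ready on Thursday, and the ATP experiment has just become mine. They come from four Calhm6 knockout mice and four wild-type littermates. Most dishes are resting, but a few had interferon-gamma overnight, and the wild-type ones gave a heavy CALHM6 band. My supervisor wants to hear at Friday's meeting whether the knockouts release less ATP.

A rushed answer could be a false "no difference." That is what I should expect from twenty minutes in EDTA, the CALHM1 approach, despite the heavy band. CALHM6 probably sits inside the cells until it is called to the surface.

I will book an afternoon and use the resting cells, at 150,000 per well of a 48-well plate, in regular DMEM with its calcium intact. Half the wells of each genotype get 50 µg/ml poly(I:C) plus 100 ng/ml LPS. At that same moment, every well gets 1 mM ARL 67156 to preserve the ATP. After three undisturbed hours at 37°C, I will run luciferase on the supernatants alongside nanomolar standards in matching medium.

Friday's number is the stimulation-induced increase in wild type minus that in knockout. It may be only around ten nanomolar, so I want LDH and ATP spike recovery beside it. The recipe has little validation, and I will check whether the littermate pairs agree. Using the primed dishes would be untested and would need both stimuli and a pilot time course.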